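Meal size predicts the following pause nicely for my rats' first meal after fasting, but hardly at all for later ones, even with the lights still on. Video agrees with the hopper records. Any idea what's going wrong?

Probably nothing is going wrong. After a fast the gut is nearly empty, so the first meal is a good measure of all the food on board. Later meals land on top of whatever remains, so a small meal on a full stomach can precede a long pause. Weak correlations between meal size and the next interval are common in freely feeding rats.

You can test this with your existing records. Keep a running estimate of gut contents x, starting at zero and adding each meal's grams. Emptying runs roughly in proportion to √x, so over each gap reduce x to max(0, √x − k × gap/2)². If x₀ grams take time T to clear, k = 2√x₀/T. Without emptying data, choose the k that best predicts pauses in some rats and test it on the others, also trying 0.5 and 1.5 times that value.

Then fit `interval ~ fullness + (1 | rat)` using contents at the end of each meal, and see whether it predicts the pause better than meal size alone. Keep light and dark phases, and fasted and freely fed sessions, separate. If carryover is the explanation, first and later meals should fall closer to one line, though still with wide scatter.

The next likeliest cause is a narrower range of sizes in later meals, which weakens a correlation even when the relationship is unchanged. Compare slopes and their confidence intervals: a similar slope over a shorter range points to this. Also check that the first-meal result holds within rats across repeated tests, since it could just reflect differences between animals.

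Sleep may contribute too, because once the deficit is repaid, daytime pauses depend partly on when the rat wakes. Your video will show whether unexpectedly long gaps are spent asleep. Accurate records can also be divided into meals badly, so rerun with gaps of five, ten and twenty minutes. Treat pauses unfinished when recording stops as censored, since dropping them removes the longest ones.

If it remains unclear, give fixed meals of perhaps 1, 2 and 3 g on separate days, at the same hour after three or four hours without food, and time the next meal. That varies size while keeping the starting state similar.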